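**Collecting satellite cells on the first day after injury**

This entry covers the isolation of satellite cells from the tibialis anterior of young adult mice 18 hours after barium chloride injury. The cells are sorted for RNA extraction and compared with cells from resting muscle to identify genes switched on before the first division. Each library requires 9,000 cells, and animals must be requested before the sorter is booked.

1. **Inject 10 µL of 1.2% barium chloride per muscle.** The familiar 50 µL covers more tissue, but kills far more satellite cells and postpones division in the survivors. Normal healing weeks later conceals both effects.
2. **Deliver it with a microsyringe and 30-gauge needle, under anaesthesia with analgesia.** Withdraw along the long axis over about ten seconds, then pause before exiting. This conventional technique aims to spread the dose and limit leakage.
3. **Count cells in a pilot at 18 and 48 hours, including uninjured animals.** Divide injured by uninjured yield, expecting about half at 18 hours. The dose rests on limited evidence, so verify it locally.
4. **Divide cells required by a conservative yield.** Recovery varies widely. Until you have pilot counts, budget 9,000 ÷ 1,800 = five muscles per library.
5. **Stain sections from several levels for Pax7.** This distinguishes cell loss from poor extraction. If undamaged regions remain, correct placement before adding volume, because their resting cells dilute the activation signal.
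6. **Record cells per muscle for every library.** The expression profile represents only cells that survived.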